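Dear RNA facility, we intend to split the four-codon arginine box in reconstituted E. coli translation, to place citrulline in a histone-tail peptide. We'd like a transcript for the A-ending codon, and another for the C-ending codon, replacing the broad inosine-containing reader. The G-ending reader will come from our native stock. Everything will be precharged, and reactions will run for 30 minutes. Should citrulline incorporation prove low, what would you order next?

Before ordering more of the same, consider the original component that you are leaving in. An introduced part can underperform simply because an established one draws on what it needs. In bacteria engineered to make a sugar-bearing antibiotic, deleting the host's own consumers of the sugar precursor can multiply production, although why output drops so far beforehand is unexplained.

Your established consumer is the native G-ending reader. If it also takes the A-ending codon, arginine will replace citrulline, and you could waste weeks improving a charging reaction that already works.

We'd order that reader as a transcript too. With leucine, exchanging only the broad readers is less clean than exchanging them all, because the remaining native tRNAs invade, probably helped by their modifications. Use hyperaccurate S12 ribosomes also, though they screen out third-position G:A and not C:A, the very pair your native reader would form.

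We can only suspect this for arginine, so compare both sets on one reporter per codon. Use about 5 µM of each tRNA, equally charged with distinct arginine isotopologues, and leave out free arginine and its synthetase. Choose the set whose intended readers take the larger shares, then recheck with citrulline.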